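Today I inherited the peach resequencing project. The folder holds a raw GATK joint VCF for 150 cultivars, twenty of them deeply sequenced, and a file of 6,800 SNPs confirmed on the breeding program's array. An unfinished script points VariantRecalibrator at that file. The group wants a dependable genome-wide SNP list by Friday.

Before finishing that script, I should think about what the model sees. It gets positions from the array file, but annotations from our VCF. A perfectly real SNP in a duplicated region could have awful mapping quality here, and I would be presenting it as a good example. Worse, asking for 99.9% sensitivity lets me lose only about seven markers. If hundreds are badly called, the threshold has to drop to rescue nearly all of them, bringing similar-looking junk along.

So I will extract our records at those positions and remove anything with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking the histograms and the number left. That file becomes both training and truth, at prior 13. The input to recalibration stays raw, and I will start at 99.9%.

The evidence for the gain is thin, so I will also run the original list and plain hard filters. After dropping SNPs shared by all three, I can see which best matches the clustering and linkage disequilibrium decay of stringently filtered calls from the deep cultivars.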